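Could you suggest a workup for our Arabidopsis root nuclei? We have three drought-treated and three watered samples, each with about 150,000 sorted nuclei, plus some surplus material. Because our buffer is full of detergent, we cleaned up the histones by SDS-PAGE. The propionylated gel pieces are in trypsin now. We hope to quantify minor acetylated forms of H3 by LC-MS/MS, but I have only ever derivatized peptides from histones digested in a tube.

Plan on five times your usual phenyl isocyanate (PIC) and a longer reaction. With peptides recovered from gel, the familiar 1%, 60-minute treatment leaves some N-termini free, shrinking the very peaks you need. Extending the time alone is not an established remedy.

1. Start with the surplus, carried through an identical gel. Extract using 50% acetonitrile followed by 100%. Keep formic acid out, as it hinders the reaction.
2. Take the volume below 3 µl, restore it to 9 µl with water, and reach pH 8.5 with 1 µl of 1 M triethylammonium bicarbonate.
3. **Mix in 3 µl of freshly made 5% (v/v) PIC in acetonitrile, and incubate at 37 °C for 90 minutes.** Handle this inhalation hazard in a fume hood.
4. Add 8 µl of 1% trifluoroacetic acid, and dilute before desalting.
5. Verify the outcome, since these settings originate from a single laboratory. Allow variable N-terminal PIC (+119.0371 Da) and compare labeled with total area for several intense peptides.

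If considerable unlabeled signal persists, confirm the pH and reagent freshness, then adjust dose and duration one at a time before committing your six samples.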